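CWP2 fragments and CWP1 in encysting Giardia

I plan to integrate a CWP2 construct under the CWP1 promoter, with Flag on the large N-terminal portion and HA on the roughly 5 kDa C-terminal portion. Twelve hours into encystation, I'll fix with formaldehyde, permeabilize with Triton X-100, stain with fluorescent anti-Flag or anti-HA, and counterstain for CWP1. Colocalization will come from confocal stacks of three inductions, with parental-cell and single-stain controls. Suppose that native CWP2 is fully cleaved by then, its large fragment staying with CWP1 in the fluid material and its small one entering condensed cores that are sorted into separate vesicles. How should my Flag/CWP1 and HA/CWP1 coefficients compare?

A tagged CWP2 molecule is made during the first hours of encystation, when its promoter switches on alongside native CWP1. It folds in the endoplasmic reticulum and enters encystation-specific vesicles with the other wall proteins. While it remains intact, Flag and HA travel together. After cleavage, the large fragment stays in the fluid with CWP1, while the small one condenses and is sorted away.

Could the tags choose those destinations? HA adds roughly 1 kDa to a 5 kDa fragment, which is appreciable. To change the answer, however, a tag would have to block cleavage or override the interactions that partition the wall material. Neither short epitope is a sorting signal or a strong driver of aggregation, so this is unlikely with the signal peptide and cleavage site intact. Timing is also a small concern. The CWP1 and CWP2 promoters are induced on similar schedules, so by twelve hours most tagged molecules should have been processed with the native protein. Recently made precursor would add only a little HA overlap.

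During the minutes of harvesting and washing, the cut cannot reverse, and the sorted fragments remain behind separate membranes. Formaldehyde then crosslinks them in place before Triton admits the antibodies. A fragment deep in a core may be harder to reach than one at its surface, giving dimmer or ring-shaped HA staining, but this would not move the signal into CWP1 vesicles. The parental cells will show whether it exceeds background.

The Flag/CWP1 coefficient should therefore be high, and the HA/CWP1 coefficient clearly lower, with HA in distinct puncta containing little CWP1. The HA value need not reach zero, since neighbouring vesicles partly blur together at confocal resolution. The experiment should show this difference as planned.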